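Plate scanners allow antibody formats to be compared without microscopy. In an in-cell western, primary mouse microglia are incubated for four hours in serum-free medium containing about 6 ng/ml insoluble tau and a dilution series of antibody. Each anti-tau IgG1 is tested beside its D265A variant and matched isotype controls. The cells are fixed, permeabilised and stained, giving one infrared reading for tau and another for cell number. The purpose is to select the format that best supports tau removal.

A whole-well reading measures the tau left in cells after simultaneous uptake and digestion. Intact IgG1 engages Fcγ receptors and promotes lysosomal clearance, so its wells may be only half as bright as control. D265A complexes apparently still enter but are cleared poorly, and may read about twice control. Selecting the strongest signal would therefore favour the less effective format.

Score the reduction instead. Detect tau with a non-mouse antibody to a remote epitope, subtract the untreated-well background, and divide by the cell-number signal, having confirmed comparable viability. Call this S. For each preparation, calculate net lowering as 1 − S(candidate)/S(isotype). Prefer antibodies with consistently large positive values across doses and three preparations.

Next, examine each pair. A dim parent with a bright D265A partner argues against epitope masking, because their variable domains are identical. Rescue by bafilomycin A1 supports lysosomal involvement, although tau-only wells also brighten, so inhibited wells give no clean measure of uptake.

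These approximate sizes have limited support, and the paired controls should establish the direction with any new detector. Epitope loss alone proves neither complete degradation nor benefit in an animal.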